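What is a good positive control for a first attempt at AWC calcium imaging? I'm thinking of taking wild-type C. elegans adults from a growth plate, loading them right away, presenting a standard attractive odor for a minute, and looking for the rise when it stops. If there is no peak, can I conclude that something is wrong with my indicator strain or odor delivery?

No, because worms prepared that way can give flat traces when everything works. Adults taken directly from food show no evident AWC rise at the end of the pulse, whereas adults that first spend time without food respond. Being well fed might make the neuron less responsive, or bacterial odors might leave it adapted.

You will find labs whose results differ, so build the comparison into your control. Use isoamyl alcohol at 10⁻⁴ or 10⁻³, and in a single session image about ten adults from the lawn and ten that have spent a fixed period on an unseeded plate. Keep the pulse and imaging settings the same. Finding an adequate period may take some trial and error, so prepare plates for several.

Note each animal's total time away from food, including its wait in the device. If the unfed group responds better, adopt an interval that works reliably and apply it to every group in later experiments. Run both groups before you replace the strain or rebuild the odor line.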